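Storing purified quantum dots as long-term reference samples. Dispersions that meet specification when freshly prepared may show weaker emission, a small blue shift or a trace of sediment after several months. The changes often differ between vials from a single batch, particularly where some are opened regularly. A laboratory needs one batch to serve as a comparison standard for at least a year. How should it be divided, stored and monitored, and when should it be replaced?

Divide the batch into sealed, single use aliquots under inert gas and keep them dark. Repeated opening admits oxygen and moisture, and the resulting oxidation and ligand loss would explain these changes.

- Prepare about 30 aliquots at roughly 5 to 10 mg/mL, using dry, degassed toluene for hydrophobic dots. Avoid excessive washing, which strips ligands.
- Use ampoules or tight vials with PTFE lined caps, and mark the liquid level. Store at about 4 °C, or in a glovebox at room temperature if cooling causes precipitation. Do not freeze aqueous dispersions.
- Warm each vial fully before opening, and dilute just before measuring.
- Establish a baseline on three vials after a week of settling, recording absorption, emission peak, linewidth and quantum yield. Check monthly for three months, then quarterly, using an integrating sphere or fresh dye standard to separate ageing from instrument drift.

Set replacement limits beforehand, comfortably outside your measurement repeatability. Reasonable starting points are a 10% relative change in quantum yield, a 2 nm peak shift, 5% broadening or sediment that persists after warming. If one vial fails, test two more, and retire the batch if they confirm it.

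Qualify the successor while several good aliquots remain, so that you can measure both side by side and keep your records comparable.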